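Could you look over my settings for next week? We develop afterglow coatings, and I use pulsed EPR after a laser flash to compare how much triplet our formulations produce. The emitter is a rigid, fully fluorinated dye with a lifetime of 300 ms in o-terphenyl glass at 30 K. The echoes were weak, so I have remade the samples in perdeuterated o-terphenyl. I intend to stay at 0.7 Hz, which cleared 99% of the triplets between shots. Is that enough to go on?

Slow the laser and measure the lifetime again first. Your dye has no hydrogens, but changing the host's isotopes can still prolong its triplet, possibly because C–D vibrations take up energy less readily than C–H vibrations. Your total decay rate is just 3.3 s⁻¹, so a host contribution near 1 s⁻¹ matters. At 0.7 Hz, leftover triplets could then bias your comparison.

Budget for 1.3 to 1.4 times the old lifetime, or up to 420 ms. For a surviving fraction r, use f ≤ 1/[τ ln(1/r)], which gives about 0.5 Hz for 1%. That multiplier has little evidence behind it and may not suit your host.

To get the real value, flash at 0.25 Hz and follow the echo out to 3 s. Fit the slow absorptive tail separately from the early loss of polarization. The tail gives τ if spin–lattice relaxation is much faster. Recalculate f, then check that halving it alters neither the signal per shot nor τ. Quote the host and its deuteration with your result.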